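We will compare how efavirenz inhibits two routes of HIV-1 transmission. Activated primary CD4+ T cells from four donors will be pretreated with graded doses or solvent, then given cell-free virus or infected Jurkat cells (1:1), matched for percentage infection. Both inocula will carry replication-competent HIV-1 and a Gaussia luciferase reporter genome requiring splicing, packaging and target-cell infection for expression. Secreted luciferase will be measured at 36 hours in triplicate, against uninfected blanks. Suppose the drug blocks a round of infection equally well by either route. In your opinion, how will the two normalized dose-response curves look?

Let's trace the light back to its source. Luciferase requires a spliced reporter to be packaged, delivered and reverse transcribed, so simply carrying the reporter doesn't make a donor glow. Efavirenz blocks that reverse transcription by either route. Without transmission, we should see approximately blank values.

Could replication-competent virus add later rounds and blur the routes? One cycle takes roughly a day, and a second must also complete reporter expression and secretion. By 36 hours it should contribute little, whereas it would need a substantial, unequal share of the signal to separate the curves. The drug also acts on those later rounds.

Could Jurkat cells infect one another and create a signal floor? Infections established before dosing would escape the drug, but receptor downregulation limits reinfection, and washing removes accumulated enzyme. We would expect a small contribution, which donor-only wells can check.

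With infection levels matched and each route normalized to its own solvent control, we should see two nearly superimposed sigmoidal curves. They should have similar slopes and half-maximal concentrations, roughly in the low nanomolar range, and both should fall close to background at high doses.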